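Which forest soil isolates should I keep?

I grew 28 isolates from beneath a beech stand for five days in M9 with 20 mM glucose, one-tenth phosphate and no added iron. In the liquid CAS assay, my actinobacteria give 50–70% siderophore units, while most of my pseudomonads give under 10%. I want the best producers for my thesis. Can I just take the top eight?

Glucose was the only carbon source you offered. Some pseudomonads make little siderophore on it but plenty on succinate, while other bacteria do the opposite. Rerun all 28 on each side by side, ideally with a third substrate such as benzoate, and pick your eight by their top titers across media. One-tenth phosphate may also leave you with only around a third of the possible yield. Test normal M9 too, giving those supernatants and their blank the same fivefold water dilution so that CAS remains usable.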